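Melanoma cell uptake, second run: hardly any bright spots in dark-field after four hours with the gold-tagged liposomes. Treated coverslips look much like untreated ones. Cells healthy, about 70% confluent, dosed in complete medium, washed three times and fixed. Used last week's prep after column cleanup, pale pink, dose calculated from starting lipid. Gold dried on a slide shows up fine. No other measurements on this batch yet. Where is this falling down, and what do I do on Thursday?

My best bet is that the cells got far less gold than you calculated. Columns dilute the sample and can retain both lipid and gold, so starting lipid overestimates the dose, and pale pink fits that. Poorly attached gold may also have been lost during cleanup or storage.

Next is detection. Small gold particles can be obvious when dried into clumps but disappear against cell scatter, particularly below about 30 to 40 nm, until they cluster in endosomes. Third, uptake may simply be low at four hours in serum, especially with neutral or PEGylated liposomes.

Before Thursday, run UV-vis against plain liposomes and compare the plasmon absorbance with your input gold, correcting for volume. Measure recovered phospholipid with a Stewart assay, which tolerates phosphate buffer, and check the size by DLS. If gold and lipid are both low, concentrate the prep and dose on measured values. If it has aggregated, make it fresh. Look at the column too, since a pink band at the top means trapped gold.

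If only gold is low, fix the attachment before using more cells. If you attach citrate gold through a thiol lipid such as DPSH, check the bare liposomes' zeta potential, since a negative membrane in low salt can repel the gold before it bonds. If they're negative, try about 25% DOTAP by mass to make them positive, in the plain controls too, as charge also affects uptake.

On Thursday, use the intended dose and three to five times that, for 4 and 24 hours. Include untreated cells, plain liposomes and free gold at a matched gold dose. Add one set dosed for four hours without serum. Also mount some prep in your usual mountant, and keep the exposure fixed throughout.

Spots appearing only at the higher dose point to underdosing, while spots only at 24 hours or without serum point to slow uptake. If everything stays blank, use liposomes with about 0.5 mol% fluorescent lipid to check uptake, or send a washed cell pellet for ICP-MS, which measures cell-associated gold even when you can't see it.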